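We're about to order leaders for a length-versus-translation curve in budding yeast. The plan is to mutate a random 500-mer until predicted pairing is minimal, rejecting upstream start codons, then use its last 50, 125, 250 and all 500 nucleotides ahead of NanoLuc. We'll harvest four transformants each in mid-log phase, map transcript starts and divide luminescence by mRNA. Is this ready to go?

A long synthetic leader might start transcription in unexpected places, but your mapping will reveal that. What the plan leaves unwatched is how the algorithm achieves its low score. A search with one objective tends to overuse a few building blocks. If some combinations of them have an activity of their own, progressively longer portions amount to a dose series of that activity.

With pairing as the objective, the search can drift toward short cytosine-rich motifs that are reported to repress initiation in yeast. Even if all four leaders have the same percentage of cytosine, the longer ones will have more copies. Each also begins differently at the cap, which may alter recruitment. You would probably get a smooth, reproducible decline that overstates what distance costs the ribosome.

So hold the order, and rerun the design with those motifs forbidden from the start. A ban on consecutive cytosines will remove both of the implicated ones if you have no list, but regard it as an untested shortcut. Keep roughly the first 45 nucleotides and the start context identical, and take length out of the middle. Do both, because it isn't known how much each flaw contributes. For all four leaders, search the ends and junctions as well as the insert, and recompute pairing with the coding region and 3ʹ UTR attached. Tabulate adenine-rich tracts too, since they mildly enhance translation and the new rules may favor them. Place the order once every version is almost entirely unpaired and its repressive motif count is zero.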